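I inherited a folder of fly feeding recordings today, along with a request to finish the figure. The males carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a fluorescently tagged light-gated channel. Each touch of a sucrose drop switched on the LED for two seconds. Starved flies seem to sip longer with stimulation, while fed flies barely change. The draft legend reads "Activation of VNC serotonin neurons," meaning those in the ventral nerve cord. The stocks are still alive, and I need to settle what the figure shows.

I should attribute the longer sips to VNC, lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons jointly, unless I can exclude the last two. This genotype can leave a few cells labeled in both brain clusters, and the LED would have reached them too.

The SEL cells concern me most. They sit where sugar-responsive neurons sit, and these flies were drinking sugar. Position is weak evidence of identity, so I can't credit them either. The dependence on hunger doesn't tell me where the effect arises.

I'll rebuild the exact behavioral genotype, co-stain for the channel's tag and serotonin, and count SEL and PLP cells in several brains. A bright cord image alone would settle nothing. Nor would a tsh-Gal80 comparison, since those flies may share the same brain cells.

If staining confirms the pattern, my legend will read, "Stimulating Trh/tsh neurons, including VNC cells and a few SEL and PLP cells, prolonged sips after starvation." To restore the original wording, I'd have to remove brain expression, verify its absence, and still see longer sips.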